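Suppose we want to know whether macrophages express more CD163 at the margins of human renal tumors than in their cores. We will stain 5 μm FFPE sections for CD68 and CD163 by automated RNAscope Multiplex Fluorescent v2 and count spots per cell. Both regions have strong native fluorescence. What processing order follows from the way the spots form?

A hasty count would mistake autofluorescent specks for transcripts, and a hasty fix, bleaching before hybridization, worsens staining, though that knowledge is anecdotal.

Each true spot requires a bound probe, then amplifiers, then dye deposited by HRP. Alkaline peroxide can destroy dye, so bleaching must precede the last stage. Avoiding the early penalty puts it after hybridization. The gap following amplification satisfies both conditions and gives countable spots in kidney tumors. Therefore, finish AMP3, photobleach for 30 minutes in PBS with 4.5% hydrogen peroxide and 24 mM sodium hydroxide, rinse thoroughly and begin HRP detection.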